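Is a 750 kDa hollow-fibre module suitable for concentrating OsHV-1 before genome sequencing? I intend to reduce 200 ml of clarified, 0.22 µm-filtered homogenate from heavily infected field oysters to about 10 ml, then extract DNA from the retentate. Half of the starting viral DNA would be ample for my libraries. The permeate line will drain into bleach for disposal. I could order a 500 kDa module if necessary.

Your module is suitable. Expect it to retain about 95% of the viral genomes, well above the half that you need.

The remaining 5% matters when the permeate is going to serve as a negative control or as a source of soluble factors. It holds enough virus to kill injected susceptible oysters. For those purposes you would try 750 kDa and 500 kDa in succession and verify the product by qPCR and injection. Yours goes into bleach, so the escaping virus is just a small loss of yield, and you can choose on recovery alone. A 500 kDa module also works for concentration, but I would not buy one on the expectation of a better yield.

Keep the sample cold, concentrate it to your target volume, and flush the fibres with a little buffer to collect what remains in the circuit. Pool that rinse with the retentate and quantify the DNA as you normally would before making libraries. Give the waste its full contact time in bleach, and use the 750 kDa module you have.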